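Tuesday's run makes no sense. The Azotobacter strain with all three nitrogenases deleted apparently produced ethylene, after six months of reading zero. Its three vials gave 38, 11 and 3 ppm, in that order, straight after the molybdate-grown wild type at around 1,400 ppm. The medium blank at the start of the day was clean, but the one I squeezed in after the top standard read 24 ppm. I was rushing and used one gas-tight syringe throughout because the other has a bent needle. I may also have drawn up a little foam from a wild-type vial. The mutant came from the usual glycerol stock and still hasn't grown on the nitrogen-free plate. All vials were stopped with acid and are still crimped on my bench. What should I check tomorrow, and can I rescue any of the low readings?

This is almost certainly syringe carryover, given the falling series and the 24 ppm blank.

- Clean the syringe with water to remove any foam, dry it thoroughly and replace the needle. Fix the spare and reserve it for low samples.
- Inject air with the clean spare, before and after a top standard delivered with the other syringe. If ethylene appears, change the inlet septum and check the liner.
- Remeasure the mutant vials and other low samples, lowest first, with fresh standards and blanks between them.

The acid-stopped, crimped vials should be recoverable. Rerun a few wild-type vials last to check for leakage, and allow for gas already withdrawn. Replace Tuesday's low readings rather than correcting them. Only recheck the strain if it still exceeds an acetylene-containing medium blank.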